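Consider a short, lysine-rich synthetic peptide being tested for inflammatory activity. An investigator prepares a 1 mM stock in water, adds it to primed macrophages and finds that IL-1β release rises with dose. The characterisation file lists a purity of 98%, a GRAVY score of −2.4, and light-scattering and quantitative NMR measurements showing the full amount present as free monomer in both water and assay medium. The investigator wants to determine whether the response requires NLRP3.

The solvent matters when a hydrophobic peptide fails to dissolve. Synthetic candidalysin in water, for example, can remain largely as microparticles, which understate its activity and may activate NLRP3 when engulfed. Such a peptide is first dissolved in neat DMSO, tested around 1 µM and below, and inspected for particles. Reports on that effect are mixed, so it should be checked by comparing preparations in one's own cells.

Here the peptide is strongly hydrophilic and is fully accounted for as monomer in both stock and medium. There is no undissolved fraction to distort the result. The water stock is suitable, and the ordinary inhibitor experiment can proceed.

1. Prime the macrophages as before, keeping cell density and priming time constant across the plate.
2. Dilute the aqueous stock in serum-free medium to twice each final dose. Add 50 µL to wells containing 50 µL, and give control wells the same amount of water.
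3. After three hours, measure IL-1β and LDH. Select a dose on the rising part of the IL-1β curve, because extensive cell damage complicates interpretation. The range suitable for candidalysin need not apply to this peptide.
4. Pretreat fresh primed cells for one hour with 2 µM MCC950 or its vehicle, then stimulate at the selected dose.
5. Include nigericin with and without MCC950 to establish that the inhibitor works. Include unstimulated cells to define the background.
6. Immunoblot the supernatants for mature 17-kDa IL-1β, since damaged cells can also release the precursor.
7. Repeat on independent cultures.

If MCC950 suppresses both the peptide and nigericin responses, the result supports NLRP3-dependent release caused by the dissolved peptide. If it suppresses only nigericin, the peptide response appears independent of NLRP3 under these conditions. A knockout would strengthen either conclusion.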